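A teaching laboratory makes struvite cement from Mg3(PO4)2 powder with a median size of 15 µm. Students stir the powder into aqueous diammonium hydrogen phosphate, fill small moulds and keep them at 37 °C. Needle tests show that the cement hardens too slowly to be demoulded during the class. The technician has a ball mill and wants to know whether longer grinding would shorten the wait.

Longer grinding is the right first step. Fine powder becomes a liability in water-free glycerol pastes, where it apparently hinders water from entering and favours dittarmite, a monohydrate, over struvite, a hexahydrate. These students use an aqueous solution, so water surrounds the grains from the outset, and added surface should speed setting as usual. Grind portions for increasing times, mix each at the same powder-to-liquid ratio, and repeat the needle test. Adopt the shortest grind that fits the class period while leaving time to fill the moulds.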